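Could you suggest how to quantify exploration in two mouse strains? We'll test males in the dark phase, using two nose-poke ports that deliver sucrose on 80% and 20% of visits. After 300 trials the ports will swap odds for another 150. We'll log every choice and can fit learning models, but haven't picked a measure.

Before choosing one, consider whether two different tendencies could produce the event you'd count. If so, a group with more of the irrelevant tendency gets credited with the other. Geneticists face this when scoring how repeatably populations evolve: fleeting, unshared mutations dilute the overlap, so populations with many look less repeatable even when their lasting changes agree equally well.

Your obvious measure is the share of pokes at the lower-valued port. After the swap, that is usually the former favourite, so I'd suspect that a more habitual strain would look more exploratory.

Discarding trials until fitted values cross is no protection, since habit can persist dozens of trials longer. Measure lower-value choices on the plateau before the swap. Afterwards, report returns to the old port when it is valued lower separately from visits to the new port when that is valued lower, giving both denominators. Greater randomness should raise the score in both phases. An excess confined to the old port after the swap suggests habit or slow relearning.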